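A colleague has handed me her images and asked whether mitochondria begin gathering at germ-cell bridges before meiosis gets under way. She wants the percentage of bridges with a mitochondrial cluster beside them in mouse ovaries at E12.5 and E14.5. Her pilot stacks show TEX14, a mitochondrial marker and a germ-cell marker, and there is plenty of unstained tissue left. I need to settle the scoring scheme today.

Her percentage depends on which bridges enter my denominator. Because TEX14 is added progressively, it would give me only the more mature half or so at E12.5, against nearly all at E14.5. I would be comparing different populations.

I will stain fresh tissue with RacGAP added, and list every RacGAP ring joining two germ cells while the TEX14 and mitochondrial channels are off. That list is my denominator. Then I will score clusters and TEX14 independently, reporting clustering overall and by maturity. This also checks the expected TEX14 coverage, for which the evidence is still slim.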